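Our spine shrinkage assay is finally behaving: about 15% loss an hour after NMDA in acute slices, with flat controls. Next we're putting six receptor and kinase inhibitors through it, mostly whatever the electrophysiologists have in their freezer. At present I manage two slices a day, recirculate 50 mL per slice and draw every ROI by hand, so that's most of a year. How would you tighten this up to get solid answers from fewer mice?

I'd run a staged screen, sharing controls within each mouse, and follow up only the best two inhibitors.

- Choose drugs by hypothesis. Start with 50 µM D-APV as a positive control, then pick three or four that distinguish between pathways. Shrinkage needs agonist binding but can proceed without ion flow, so expect MK-801, 7-chlorokynurenate, Ro 25-6981 and probably ifenprodil to spare it. To test GluN2B, use the glutamate-site antagonist conantokin-G at 2 µM, for 40 minutes beforehand and throughout. Buy fresh or verify borrowed stocks, since a negative from an old tube means little.
- Get more from each mouse. Preincubate the next slice while imaging, and follow two or three dendrites in each. If you can reliably relocate dendrites, treat slices off the rig and stagger baseline and one-hour stacks, aiming for four to six slices daily.
- Automate the measurements. Register stacks in Fiji, draw ROIs once, propagate them, and review them blind. Validate this against your hand-drawn data.
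- Cut recirculation to 15 or 20 mL if tubing allows, keeping flow and oxygenation unchanged. This saves drug, but wash NMDA out to waste.
- Set numbers beforehand from your between-mouse variance. Six to eight mice per comparison is a reasonable starting estimate for near-complete block, while half block takes roughly four times as many.

Randomize treatment order, since slices age through the day, and confirm that the faster workflow still gives 15% shrinkage. For hits, add a drug-only control and a structurally unrelated inhibitor, because kinase inhibitors are rarely clean.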